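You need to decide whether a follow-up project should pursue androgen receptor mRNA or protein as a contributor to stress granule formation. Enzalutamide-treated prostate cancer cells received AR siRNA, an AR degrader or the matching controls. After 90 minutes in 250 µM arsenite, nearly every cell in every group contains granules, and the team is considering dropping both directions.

Cut the arsenite to about 20 µM, keeping the 24-hour pretreatment with 10 µM enzalutamide. The antagonist makes AR-positive cells respond to stress too weak to act alone, and this is where AR's contribution shows. Beyond about 100 µM, general stress probably overrides it, so your present plate cannot decide between the projects.

Confirm the dose in control cells with a 60-minute series of 0, 10, 20, 50 and 100 µM. Take the lowest that produces obvious granules with enzalutamide, provided neither single treatment rises above baseline.

Replace the 90-minute endpoint with fixation at 30, 60 and 75 minutes. Knockdown cells lag at first but have largely caught up by 75.

Now repeat the siRNA and degrader arms, verifying that the degrader removes the protein and spares the mRNA. A lag with siRNA alone favors the transcript project, whereas a lag with both points toward the protein. Support for these settings and for a transcript role is narrow, so reproduce any lag with an unrelated AR siRNA before committing.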